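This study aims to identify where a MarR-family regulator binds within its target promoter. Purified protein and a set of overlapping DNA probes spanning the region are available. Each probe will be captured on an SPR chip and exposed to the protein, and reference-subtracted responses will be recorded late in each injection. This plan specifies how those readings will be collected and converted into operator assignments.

Buffer choice will be settled first. If the construct contains any cysteine, it will be purified with 1 mM TCEP. From the first screen onward, running and dilution buffers will contain 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT. Without reductant, disulfide-linked multimers may raise every response, making a ranking by signal misleading.

All probes, including an unrelated control, will receive 10, 100 and 1,000 nM protein. We will report 100 × response/Rmax, where Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Values far exceeding 100% will be flagged as possible multimers or multiple sites.

Uniform binding will trigger an otherwise identical run with pre-reduced protein before any adjustment of concentration, salt or competitor. Because this precaution rests on a single protein, we will also compare reduced, untreated and peroxide-treated samples by mass photometry. Other causes will be pursued if reduction has no effect. Operators will be assigned by truncating and aligning probes that bind selectively under reducing conditions.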